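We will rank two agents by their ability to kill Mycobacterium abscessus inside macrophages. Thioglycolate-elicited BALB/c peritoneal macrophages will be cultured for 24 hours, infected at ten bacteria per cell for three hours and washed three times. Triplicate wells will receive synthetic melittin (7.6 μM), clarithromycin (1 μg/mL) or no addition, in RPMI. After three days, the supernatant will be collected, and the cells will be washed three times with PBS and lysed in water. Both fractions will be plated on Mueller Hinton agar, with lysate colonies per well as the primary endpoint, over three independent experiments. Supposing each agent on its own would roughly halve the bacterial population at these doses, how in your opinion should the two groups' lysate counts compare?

Lysate colonies measure bacteria in macrophages that remain intact and attached after washing. Equal antibacterial activity will give equal counts only if both treatments preserve those cells similarly.

Clarithromycin at 1 μg/mL should leave the monolayer intact. Melittin, however, forms pores in mammalian membranes, and 7.6 μM is about 22 μg/mL. It typically kills mammalian cells at roughly 1 to 3 μM, often within minutes to hours. Serum, if present, would give some protection, but substantial macrophage loss over three days remains likely. Bacteria from ruptured or detached cells would pass alive into the supernatant and washes. Losing just half the infected cells would double melittin's apparent effect, and the loss here could be much greater.

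Plating the supernatant will help reveal this, although it misses bacteria discarded in the washes, and released M. abscessus can also multiply in the medium.

The melittin lysates should therefore give far fewer colonies than the clarithromycin lysates, plausibly by tenfold or more, while clarithromycin gives about half the untreated count. Melittin would falsely rank as the better agent, with a larger share of its surviving bacteria in the supernatant. Macrophage survival should first be measured by LDH release and attached-cell counts across a melittin dilution series. The agents should then be compared at doses that spare the cells, with total colonies from supernatant, washes and lysate reported alongside the lysate counts.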